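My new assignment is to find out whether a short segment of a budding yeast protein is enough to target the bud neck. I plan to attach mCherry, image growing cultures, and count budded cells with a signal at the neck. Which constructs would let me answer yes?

A localized signal comes from the segment and its tag acting together. In liquid-grown E. coli, the peptide TlsN forms polar foci on mCherry but hardly any on monomeric superfolder GFP, so red signal alone can mislead. Carryover to yeast is unproven, so I'll check. I'll begin with monomeric superfolder GFP (arginine 206) beside its dimerizing R206A and N149Y variants, either of which rescues TlsN, matching linker, vector and expression. I'll answer yes if the monomer reaches the neck. If only the two dimers do, I'll answer "sufficient when dimerized."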